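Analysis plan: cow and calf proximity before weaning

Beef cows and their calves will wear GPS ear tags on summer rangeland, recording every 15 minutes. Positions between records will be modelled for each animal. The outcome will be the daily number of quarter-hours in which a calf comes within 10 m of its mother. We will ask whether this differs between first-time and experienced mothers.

We will also calculate the outcome from unprocessed fixes. Interpolation lowers contact rates between certain group-mates in a wild pig population, and modelled positions alone would not reveal whether cattle data behave likewise.

A quarter-hour will count if any position within it shows contact. Both calculations will share source records, timestamps, the 10 m cutoff, timing allowance and days monitored. Each cow and calf pair will be classed as gained, lost, higher, lower or unchanged. If any lose contacts under these matched rules, we will report their two rates and estimate the effect of maternal experience both ways.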